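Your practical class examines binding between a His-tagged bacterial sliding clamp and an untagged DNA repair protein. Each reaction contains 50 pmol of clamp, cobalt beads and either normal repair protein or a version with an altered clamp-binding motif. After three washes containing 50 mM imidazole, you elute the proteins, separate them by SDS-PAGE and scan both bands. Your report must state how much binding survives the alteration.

**Question 1. Why might repair protein divided by recovered clamp give a misleading answer?**

The division assumes that clamp is lost regardless of what binds to it. Under stringent imidazole washing, however, a partner can increase retention of the tagged protein. Good binding then strengthens both bands, and their ratio hides some of the difference.

Algebraically, division multiplies the altered protein's relative score by (clamp recovered with normal protein) / (clamp recovered with altered protein). Imagine that the altered version brings down one fifth as much repair protein and one third as much clamp. Its recovery is 20% of normal, yet its score becomes 60%.

**Question 2. How should you obtain the figure for your report?**

First, give every reaction the same bead volume and washes, keep clamp input at 50 pmol, and load equal fractions. Preferably use several doses of repair protein. Include a clamp-only tube, plus clamp-free tubes for both versions at every dose.

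Next, convert intensities into pmol with clamp standards and repair protein standards run alongside the samples. Subtract the appropriate clamp-free value from each repair protein value. Finally, divide the net amount of altered protein by the net amount of normal protein at that dose. Any per-clamp figure should use the fixed input. Graph recovered clamp next to these results, including the clamp-only tube.

**Question 3. What would justify using the clamp band as a loading control, and what can you conclude?**

Across independent repeats, clamp recovery must match the clamp-only tube apart from random variation. A reproducible rise with only the normal protein disqualifies it, although that rise itself supports binding. This behavior has not been widely characterized, so do not assume either outcome. Work the numbers both ways.

Net recovery combines complex formation with retention and does not measure affinity. Confirm the defect using biotinylated repair protein on streptavidin, bearing in mind that its size may differ there.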